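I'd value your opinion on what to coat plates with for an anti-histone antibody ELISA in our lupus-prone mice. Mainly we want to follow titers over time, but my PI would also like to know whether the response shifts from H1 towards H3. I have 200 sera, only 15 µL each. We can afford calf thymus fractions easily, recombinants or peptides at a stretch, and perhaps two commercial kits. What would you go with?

I'd coat with total calf thymus histone for the titers and spend the stretch money on recombinant H1 and H3 for your PI's question. The lysine-rich calf fraction is mostly H1, but the arginine-rich one can be mostly H4, H2A and H2B, so binding to it can't be credited to H3. About 100 µg of each recombinant coats ten plates, whereas two kits wouldn't cover your sera.

1. Coat high-binding plates overnight at 4 °C with 50 µL at 2 µg/mL in PBS. Block with 2% BSA and wash with PBS containing 0.05% Tween 20.

2. Dilute 5 µL of serum to 500 µL in blocking buffer with Tween, and keep the rest frozen. That covers duplicate 50 µL wells on all three antigens and an uncoated blank, with some left for further dilutions.

3. Pilot a few strong and weak sera first to see whether 1:100 is right, as older mice may need 1:1,000 or more. Incubate for one to two hours and detect with Fc-specific anti-mouse IgG HRP and TMB.

4. Run a dilution series of pooled positive serum on every plate and report units from that curve. Make enough pool for the whole study from spare old mice, and include healthy controls.

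5. Keep each mouse's time points on the same plate, and follow its ratio of H3 to H1 units. Raw ODs aren't comparable between antigens because they coat differently.

The main trap is DNA in the serum or antigen, which binds histones and lets anti-DNA antibodies score as positive. Test a few strong sera with and without DNase I in a magnesium and calcium buffer, and treat routinely if the signal drops.

If two recombinants prove too expensive, buy just H3 and use the lysine-rich fraction for H1, checking your lot on a gel. Screening on the two calf fractions alone shows only a shift towards core histones collectively. Either way, blot selected sera against total histone to see which bands they recognize. That blot also helps if recombinant H3 gives little signal, since it lacks native modifications. I'd save peptides for mapping epitopes later.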